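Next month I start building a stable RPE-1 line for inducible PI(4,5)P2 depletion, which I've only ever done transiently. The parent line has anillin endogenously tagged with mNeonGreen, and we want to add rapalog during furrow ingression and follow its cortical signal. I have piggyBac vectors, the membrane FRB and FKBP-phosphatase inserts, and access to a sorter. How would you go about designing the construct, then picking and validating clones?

I'd put both components in one piggyBac transcript: CAG driving membrane FRB, P2A, then mCherry-FKBP-phosphatase, with separate selection. A Lyn11 anchor must go first to keep its N terminus, whereas a CAAX anchor must go last. Use the INPP5E catalytic domain without its CAAX motif, since pseudojanin also removes PI4P, and confirm that your FRB carries T2098L, which AP21967 requires. Build a phosphatase-dead version alongside.

1. Test the construct transiently for recruitment and depletion before committing to a line.
2. Electroporate transposon and transposase at about 3:1. Select with blasticidin, typically 5 to 10 µg/ml after a kill curve, because hTERT RPE-1 is hygromycin resistant and often tolerates puromycin.
3. After about two weeks, sort single cells from low and medium mCherry gates into conditioned medium, two or three plates each. High expressers risk depletion without drug. Freeze the pool as a backup.
4. Screen about 20 clones with 250 to 500 nM AP21967 and a transient far-red PLCδ1 PH reporter. Look for cytosolic phosphatase beforehand, then uniform recruitment and reporter release within a minute or two. A red rim before treatment suggests incomplete P2A separation, which a blot will reveal.
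5. Compare the best clones with the parent for growth, ploidy, binucleation, cortical anillin and ingression speed. For anillin, use unnormalized cortex-to-cytoplasm ratios without drug or reporter. A Lyn11 anchor can itself reduce a protein's membrane localization, and if anillin is affected, both the dead control and normalizing to baseline would hide it. Keep two or three that match the parent, freeze early and retest after ten passages.
6. Confirm depletion in dividing cells at 37°C, since ingression lasts only minutes and interphase kinetics may not carry over.

If expressing clones grow poorly or have weak starting reporter rims, switch to doxycycline control of the phosphatase and induce overnight. If anillin starts weak in the dead clones too, try lower expression or another tether, and revalidate. If recruitment is incomplete, add extra anchor on a second transposon, then recheck anillin.

For the experiment, image every 10 to 15 seconds and add prewarmed rapalog at a consistent furrow width, with vehicle and phosphatase-dead controls. Include a far-red membrane marker, so that changing furrow geometry isn't mistaken for anillin loss.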